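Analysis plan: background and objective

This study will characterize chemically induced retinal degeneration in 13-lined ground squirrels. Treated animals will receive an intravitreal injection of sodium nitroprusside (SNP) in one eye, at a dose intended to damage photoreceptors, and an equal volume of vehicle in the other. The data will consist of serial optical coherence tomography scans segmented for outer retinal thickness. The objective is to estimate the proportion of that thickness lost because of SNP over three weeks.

Each eye should be measured against its own baseline, and the drug effect judged against separate animals that receive only vehicle. Damaging doses of SNP can injure the opposite eye, so a within-animal contrast could shrink or erase a real effect. Subtracting that eye's change from baseline has the same defect.

1. Allocation. Animals will be randomized to treatment or to matched vehicle injections in both eyes, with age and season balanced. Group sizes will allow for some treated animals failing to respond.

2. Schedule. Both eyes will be scanned before injection and on days 1, 3, 7, 14 and 21. Thinning will be assessed from day 14, because early distortion takes one to two weeks to subside.

3. Grading. Masked readers will measure several registered locations in each volume scan. Since damage is patchy, they will also record outer band integrity and lesion extent.

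4. Primary outcome. Loss in each eye is 1 − follow-up thickness/baseline thickness. The drug effect is mean loss in SNP eyes minus mean loss in control animals, reported with a confidence interval. Each control animal will contribute the average of its two eyes.

5. Secondary outcome. The vehicle eyes of treated animals will be compared with control animals by the same calculation. We will also report the number of eyes with lesions in each group, which a mean can obscure.

6. Missing references. Eyes without usable baselines will be compared with matched unexposed animals. Any difference between an animal's two eyes will be labeled as a possible underestimate.

The evidence for injury to the opposite eye is sparse and lacks histological confirmation. Its mechanism and average size are unknown, so no fixed correction will be applied. The secondary outcome will assess its extent in our own animals.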